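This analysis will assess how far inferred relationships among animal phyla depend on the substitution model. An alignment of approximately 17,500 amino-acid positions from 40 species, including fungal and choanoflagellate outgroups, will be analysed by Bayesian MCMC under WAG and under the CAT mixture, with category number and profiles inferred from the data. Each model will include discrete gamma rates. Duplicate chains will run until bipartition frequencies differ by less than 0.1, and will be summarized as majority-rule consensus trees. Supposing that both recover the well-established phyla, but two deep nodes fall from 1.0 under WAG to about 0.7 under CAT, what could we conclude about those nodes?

I start from what a posterior probability responds to, which is how strongly the alignment favours a grouping under the assumed model. WAG gives every site the same amino-acid preferences, so it underestimates repeated substitutions at sites that tolerate only a few residues. It can therefore read convergence as shared ancestry and, over 17,500 positions, become very confident. If a deep grouping were not real, I could well see 1.0 under WAG and less under CAT. But a real, short branch with little surviving signal could give the same pattern.

Could CAT simply be fitting noise and blurring good signal? It has many parameters, but they are integrated over, and its prior discourages unnecessary categories. An alignment this long with 40 species offers plenty of information about recurring profiles, and site-specific preferences are a real feature of proteins. Severe overfitting therefore seems unlikely, and recovery of the established phyla argues against a general loss of resolution. I would want cross-validation before claiming that CAT predicts these data better, but I don't need it to show that the models disagree.

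I also ask whether sampling error could produce the drop. Duplicate chains agreeing within 0.1 leave some uncertainty around 0.7, but the gap is about 0.3. Both would have to be wrong in the same way, which is a much less likely explanation.

I would conclude that support for those two nodes depends on the substitution model, and that this alignment does not robustly resolve them. They will still appear in the CAT majority-rule tree, with about 30% of the posterior favouring alternatives, so they have not been refuted. Overconfidence under WAG is the likeliest explanation, although the drop alone doesn't prove an artefact. I would report both values and treat the nodes as uncertain.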